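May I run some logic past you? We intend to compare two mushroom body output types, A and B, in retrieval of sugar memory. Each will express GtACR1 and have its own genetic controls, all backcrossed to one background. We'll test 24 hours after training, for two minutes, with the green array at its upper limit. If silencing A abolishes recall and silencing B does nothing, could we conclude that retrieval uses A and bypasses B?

Genetic background is the standard objection to comparing lines, and your backcrossing covers it. But you are also comparing two components at one shared stimulus strength.

Each component can have its own dose-response curve, and those curves need not climb steadily. One may be at its peak where another has fallen back to baseline.

Provided that the flies move and smell normally, your result would implicate A. B, though, might affect recall only under fainter light. A few mushroom body outputs behave that way in reversal learning, for reasons still unknown. Whether B does is an open question, so the apparent division of labor could belong to your lamp setting.

Because a silencing phenotype can vanish at the highest dose, all you could say of B is that nothing was detected there. Titrate the two drivers separately, at 1, 5, 20 and 100 percent, each against controls under identical light. Test for a genotype-by-dose interaction and replicate any effect in fresh animals. Claim that B is dispensable only if its effect stays negligible at every dose and you have verified that it is inhibited.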